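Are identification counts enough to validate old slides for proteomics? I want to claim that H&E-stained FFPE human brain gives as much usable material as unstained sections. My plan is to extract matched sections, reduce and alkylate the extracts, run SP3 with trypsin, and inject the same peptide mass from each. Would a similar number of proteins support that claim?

No. By injecting the same mass, you cancel out the very difference you want to measure. Counts can look alike even though the stained sections, prepared your way, give up to 80% less peptide. Their profiles will also cluster by stain instead of by donor. Eosin is the probable culprit, as a nuclear stain alone does not cause the loss.

The fix is to move the clean-up forward. Bind the extracted proteins to the SP3 beads and wash them before they meet any DTT or iodoacetamide. Then reduce and alkylate on the beads in digestion buffer. Reasonable starting conditions are 10 mM DTT at 50 °C for 45 minutes, followed by 20 mM iodoacetamide at 22 °C for 45 minutes in darkness. Digest with trypsin as normal. Recovery returns to about the unstained level, and samples from the same donor cluster together.

Prepare both sets that way, assay each digest before adjusting its concentration, and base your claim on peptide yield from equal amounts of tissue.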